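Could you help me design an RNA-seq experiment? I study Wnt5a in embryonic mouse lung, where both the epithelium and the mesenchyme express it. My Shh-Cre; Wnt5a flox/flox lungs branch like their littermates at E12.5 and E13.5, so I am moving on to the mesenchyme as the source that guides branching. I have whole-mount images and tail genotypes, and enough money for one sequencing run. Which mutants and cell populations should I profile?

The usual plan would profile only mesenchymal mutants, but that assumes your epithelium actually lost Wnt5a. Shh-Cre starts early, yet it may leave enough undeleted cells to supply their neighbors. A later driver can uncover a defect that it misses, and a mesenchymal requirement would not exclude an epithelial one.

Before spending the sequencing money, sort epithelium at E12.5 and quantify the floxed exon against a reference locus, relative to Cre-negative littermates. Reports differ among labs, so let this measurement tell you how your cross behaves.

Also breed Sox9-Cre mutants, with Cre-only controls, and measure their deletion. Check outside the epithelium too, because airway cartilage precursors express Sox9. At several stages, score angles and normalized spacing of identified branches formed after the driver becomes active, and report the fraction of embryos affected.

If an epithelial defect emerges, include that genotype in the run. Meanwhile, write: "No branching defect was detected in Shh-Cre; Wnt5a flox/flox lungs at E12.5 or E13.5. Deletion may be incomplete, so an epithelial requirement remains possible."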